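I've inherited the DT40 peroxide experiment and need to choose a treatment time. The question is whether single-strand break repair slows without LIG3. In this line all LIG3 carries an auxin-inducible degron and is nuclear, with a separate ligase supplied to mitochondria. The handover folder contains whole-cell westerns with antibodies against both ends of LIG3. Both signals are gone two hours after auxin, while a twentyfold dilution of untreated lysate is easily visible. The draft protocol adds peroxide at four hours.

Do I have any reason to distrust these blots? The case I'd worry about is conditional gene deletion, where ligation collapses by days 2 to 3 but the band hangs on past the onset of apoptosis. There I'd set the time by plasmid joining in whole-cell extract, which is mostly LIG3's work. Not every lab sees that lag, so I'd check it with paired blots and assays if we ever changed to a floxed line.

Here, though, the protein is destroyed and the band is gone within two hours. There is no lingering signal to keep me waiting, and the mitochondria have their own ligase. The western answers the scheduling question.

I'll keep the four-hour treatment, maintain auxin throughout recovery, and follow repair by alkaline comet assay. Controls will be vehicle-treated cells and auxin-treated untagged cells, with a blot and viability count for each run. If repair is normal, I'll report that it tolerates depletion below our detection limit, bearing in mind that LIG1 can also seal these breaks.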